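Dear student,

A cell biologist would naturally assume that soft agar containing full serum lets cancer cells show their ability to form colonies. Yet several earlier days in reduced serum can leave a line almost unable to form any, however rich the agar. Nobody knows why.

Cereal breeders meet something similar when they rank hardiness by the fluorescence of frozen and thawed leaves. Freshly hardened leaves predict survival poorly, while late-winter leaves do better, possibly because their membranes need natural frosts first. In both cases, a carefully fixed test still reports on what came before it. Now consider your plan.

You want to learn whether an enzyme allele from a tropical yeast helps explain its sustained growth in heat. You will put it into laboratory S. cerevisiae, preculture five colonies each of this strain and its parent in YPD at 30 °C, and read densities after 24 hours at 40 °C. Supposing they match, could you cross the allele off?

Your measurement also follows directly on life in other conditions, whose effects can linger. The cool preculture corresponds to the days in low serum, or the weeks before frost. Both strains may initially run on enzymes and lipids made at 30 °C, though that explanation is untested. A tie would show only that you detected no advantage on the first day, and you might discard the very allele you are seeking.

A real thermotolerance benefit can be invisible for a day or two. Unlike the breeder, you cannot just wait, because a saturated culture barely divides. Keep each colony as a separate lineage at 40 °C, record its OD600 every 24 hours, and restart it at 0.1 in fresh YPD. Plan seven passages, adding more if densities still drift, and judge the allele on the 24-hour densities once both strains have settled.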